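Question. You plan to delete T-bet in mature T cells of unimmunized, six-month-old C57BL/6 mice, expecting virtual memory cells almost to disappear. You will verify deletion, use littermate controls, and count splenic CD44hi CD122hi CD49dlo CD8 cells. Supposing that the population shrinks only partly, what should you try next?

Model answer. The survivors are identified solely by a shared appearance. If an unaffected population has that appearance too, it puts a floor under the count. Similarly, a mouse's resident bacteria can share an introduced strain's sequence type, keeping cultures positive when the newcomer is absent.

Here the floor may be Ly49+ regulatory CD8 cells, which do not appear to need T-bet. Pooling would understate the loss and falsely suggest T-bet-independent virtual memory cells.

I would split the gate with anti-Ly49 clone 14B11 in both genotypes, check for shifted CD122 intensity, and count each fraction per spleen. Evidence across laboratories is mixed, so this explanation needs testing. If it holds, Ly49− cells should fall steeply while Helios-enriched Ly49+ cells persist.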